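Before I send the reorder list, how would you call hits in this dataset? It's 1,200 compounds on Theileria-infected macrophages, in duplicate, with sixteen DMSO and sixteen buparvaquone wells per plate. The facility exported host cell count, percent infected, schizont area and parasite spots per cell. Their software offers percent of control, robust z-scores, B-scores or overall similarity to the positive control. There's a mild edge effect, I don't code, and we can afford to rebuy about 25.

I'd rank on B-scores for schizont area, which correct row and column effects and catch shrinking parasites before percent infected moves. If related compounds were plated together, use per-plate robust z-scores instead, since B-scores can erase clustered hits.

1. Check that the controls separate on each plate, ideally with Z′ above about 0.3. Use area per cell, since well totals track cell number, or spots per cell if that separates the controls better.
2. In Excel, keep compounds scoring below −3 in both replicates and rank by their mean. Relax to −2 if you get too few.
3. Set aside those with host counts below about half the buparvaquone value. Keep both reduced and DMSO-like counts above that, because killing the parasite often stops host proliferation, but some compounds cut parasite load while the cells grow normally for days.
4. Favour compounds that also lower spots per cell or percent infected, and use percent of control to check that the effect is worthwhile.
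5. Inspect images of the top 40 for debris, poor focus and fluorescent compounds, and check that they don't cluster at the edges.

Buy the best 20 or so across different chemical families. Spend the other five on remaining compounds that most reduce spots per cell, as a second opinion. I'd skip overall similarity to buparvaquone, which favours its mechanism and, by including host count, marks down hits that spare the host. When they arrive, run dose responses on parasite load per cell, with uninfected bovine cells alongside for toxicity.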